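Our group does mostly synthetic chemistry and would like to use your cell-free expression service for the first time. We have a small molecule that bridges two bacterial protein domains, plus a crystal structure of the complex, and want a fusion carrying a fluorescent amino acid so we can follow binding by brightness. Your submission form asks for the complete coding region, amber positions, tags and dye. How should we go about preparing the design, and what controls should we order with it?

Use the crystal structure to design a small panel, since brightness changes are hard to predict. Start with an N-terminal dye tag, about eight flexible residues, then the domain with more accessible tryptophans, since they quench the dye on contact and binding can relieve that. Keep both domains whole and join them with a glycine/serine linker, allowing one residue per 2 Å of path around the protein plus five for slack. Try two lengths, typically 15 and 25 residues, and the reverse order if you can, since pairs may differ.

Pick four to six dye positions: that N-terminal one, and the rest on the surface around the interface, ideally within about 10 Å of a tryptophan but clear of ligand contacts. Use one per construct, since a second dye lowers yield and can add quenching that binding doesn't release. Try ATTO520 first, with TAMRA for comparison, as tryptophan quenches both. BODIPY FL is a smaller alternative, particularly for internal sites.

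On the form, give each full coding region, codon-optimised for the expression system, with TAG at the dye position and TAA as the stop. Add a C-terminal His tag so purification selects full-length protein.

For controls, order the fusion without an amber codon, a labelled mutant that can't bind, and an amber reaction without the dye amino acid to reveal readthrough.

Titrate about 10 nM purified protein from a hundredfold below to a hundredfold above the expected Kd, at constant DMSO. Run your compound alone and with free dye too, since it may fluoresce or quench. If the fusion binds but stays flat, unfold it in 7 M guanidine hydrochloride with 100 mM DTT. Little brightening means poor quenching, so move or change the dye. Strong brightening means binding isn't releasing it, so vary the spacer or linker.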